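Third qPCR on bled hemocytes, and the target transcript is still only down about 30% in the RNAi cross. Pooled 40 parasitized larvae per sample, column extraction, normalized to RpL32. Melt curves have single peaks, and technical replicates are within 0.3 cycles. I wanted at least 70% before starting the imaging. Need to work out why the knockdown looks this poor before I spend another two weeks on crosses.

My best bet is that the pool contains many cells where the driver is off. Parasitized larvae are full of lamellocytes, which lose Hml expression, so with HmlΔ-Gal4 strong knockdown in plasmatocytes could average out to 30%. Tep4-Gal4 can give the reverse, depleting lamellocytes while sparing plasmatocytes. The melt curves and replicates look fine, so a fourth identical run won't help.

1. Check driver coverage first by looking at UAS-GFP in parasitized bleeds, and compare knockdown in sorted GFP-positive cells or, for HmlΔ-Gal4, unparasitized larvae. If you plan to image lamellocytes and they are dark, switch to Tep4-Gal4, which is active in both them and their progenitors, with the later msn-Gal4 as a fallback if their numbers drop. Also compare lamellocyte proportions between genotypes, since these could skew the ratio.
2. The assay could be hiding knockdown. Primers within the hairpin fragment can amplify the transgene's RNA, and genomic DNA can survive a column. Check the amplicon position, run no-RT controls on your existing RNA and, if needed, use DNase and junction-spanning primers outside the hairpin.
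3. If both check out, the hairpin is probably weak. I'd try 29°C, UAS-Dicer-2 for a long hairpin, or an independent line, with tissue-specific CRISPR as the fallback.

The primer check and bleeds come before any new crosses. If you have an antibody, staining would settle this more directly, because clear protein loss in the cells you plan to image is enough to start, whatever the pooled figure says. With Tep4-Gal4, neighboring plasmatocytes should keep their signal and serve as an internal control.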